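An hour at 99°C in strong detergent recovers usable biotin-tagged proteins from fixed sections, even ones already stained with avidin and Deep Space Black. Such sections are often thrown out as spoiled, but their protein profiles resemble those of unstained tissue, probably because avidin lets go while biotin stays put.

Milk stored in ethanol invites similar pessimism. Digesting away the animal's DNA ought to destroy that of the damaged bacteria too, but enough can escape to be sequenced, for unexplained reasons. In each case, people give up on a signal without testing it.

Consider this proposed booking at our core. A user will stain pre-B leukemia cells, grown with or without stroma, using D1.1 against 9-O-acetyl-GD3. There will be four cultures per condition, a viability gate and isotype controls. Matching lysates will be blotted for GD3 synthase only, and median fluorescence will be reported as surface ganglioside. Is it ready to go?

We would query why the staining reagent is never tried on the processed sample. Skipping a measurement because nothing should be left hides whatever is left. Here the supposedly spoiled material is the denatured lysate, and the counterpart of the biotin or bacterial DNA is protein-linked sugar. Unlike those welcome survivors, it warns of a second source of signal, which could inflate the ganglioside estimate despite clean isotype controls.

D1.1 detects many proteins in pre-B leukemia lysates, probably by their glycans, with bands near 75 kDa and 100 kDa, the latter attributed to sialylated nucleolin. Their 9-O-acetyl sialic acid, where present, can last through SDS-PAGE and transfer. Before booking, add adjacent D1.1 and anti-nucleolin strips, relabel the flow readout as antibody reactivity, and reserve cells for lipid mass spectrometry with no alkaline cleanup.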